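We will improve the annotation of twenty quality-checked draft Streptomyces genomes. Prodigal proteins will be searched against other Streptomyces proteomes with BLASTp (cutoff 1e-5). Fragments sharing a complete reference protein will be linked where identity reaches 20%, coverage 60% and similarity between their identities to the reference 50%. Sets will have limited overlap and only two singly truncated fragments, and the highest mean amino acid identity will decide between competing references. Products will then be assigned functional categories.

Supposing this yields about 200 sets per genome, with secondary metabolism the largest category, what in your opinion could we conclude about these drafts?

Each step has a side effect. Assembly tends to break at repeats, Prodigal calls the resulting pieces as separate proteins, and BLASTp at 20% identity admits paralogues as well as orthologues. Fragments of different polyketide synthases or peptide synthetases could therefore be joined on one reference.

However, a false set must also pass the coverage requirement, show comparable identities, overlap little, contain no more than two singly truncated pieces and beat competing references. With other Streptomyces available, true orthologues will usually match far above the threshold and win. Some errors will survive among repetitive modules, but those pieces are still generally fragments of secondary metabolic genes. Mispairing would have to move many sets between categories to change the reading, which joining related genes seldom does.

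Categorisation also reflects target size, since long genes collect more breaks even without repeats. Claiming enrichment would require comparison with each category's share of coding sequence.

The reasonable conclusion is that these drafts contain substantial gene fragmentation, with recoverable sets amounting to roughly 3% of some 7,000 genes, and that secondary metabolism contributes most, probably through its long, repetitive genes. Raw annotations will tend to overcount those genes and understate their completeness. Individual joins remain candidates until confirmed by sequence, particularly before inferring module order.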